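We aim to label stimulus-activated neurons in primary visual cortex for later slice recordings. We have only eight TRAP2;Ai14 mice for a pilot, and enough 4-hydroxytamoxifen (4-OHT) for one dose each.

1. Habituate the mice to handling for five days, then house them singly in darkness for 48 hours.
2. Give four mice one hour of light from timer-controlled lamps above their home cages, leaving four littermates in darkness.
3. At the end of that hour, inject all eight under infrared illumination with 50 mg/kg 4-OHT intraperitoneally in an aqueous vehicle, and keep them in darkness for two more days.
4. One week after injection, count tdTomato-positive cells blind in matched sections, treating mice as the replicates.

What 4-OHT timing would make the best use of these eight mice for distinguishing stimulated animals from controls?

The timing depends on getting 4-OHT into the brain while the light-driven neurons contain CreER. Fos transcription starts within minutes of light onset, but the recombinase has to be translated and accumulate, so I expect it to be plentiful from roughly one hour after onset and for some hours afterward. An aqueous injection is absorbed and cleared faster than one in oil. Giving it at the end of the hour should therefore put peak drug levels close to peak recombinase levels.

I wonder whether injecting earlier would catch more cells, but it would spend part of a short drug exposure before much CreER exists, and it would mean handling the mice before or during the stimulus. Waiting several hours risks missing the cells as their CreER declines. Neither looks like a better bet.

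Next I ask what else will be red when the sections are counted. Some cells will have recombined without drug earlier in life, and others will reflect spontaneous activity or the injection itself. Those should appear about equally in the dark littermates, which get the same handling and dose, so they could dilute the contrast but shouldn't create it. The labeled neurons will probably favor strong Fos responders over visually responsive cells in general. That matters for interpreting the later recordings, but it helps this comparison.

Stray visual activation would worry me more, except that the outline deals with it. Two days of darkness lowers the starting Fos level, the timed lamps avoid a cage transfer, and infrared injection keeps the controls unstimulated. Two further dark days should comfortably outlast the drug, and a week is enough for tdTomato to become countable.

That leaves whether to try several injection times. With only four stimulated mice, splitting them would leave one or two per time, and I couldn't separate a timing effect from a poor injection or ordinary variation. Four against four can reveal a large difference, which is what I expect in visual cortex after dark housing.

I can't be sure this is the exact optimum, but I am fairly confident it is well within the useful window. I would inject all eight immediately at the end of the light hour, as written.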